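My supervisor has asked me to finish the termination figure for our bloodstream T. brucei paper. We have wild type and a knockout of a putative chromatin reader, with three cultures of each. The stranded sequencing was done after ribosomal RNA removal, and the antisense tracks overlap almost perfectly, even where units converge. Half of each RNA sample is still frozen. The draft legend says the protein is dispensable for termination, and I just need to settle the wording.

I can't write that yet. Depleted libraries catch broad increases like the one after H4v loss, but miss the local peaks after base J loss, probably because their baseline antisense is 10 to 100 times higher. Resequencing won't fix that. I'll make stranded poly(A)-selected libraries from all six leftovers, scale to reads per million mapped reads, and plot knockout over wild type against unit boundaries, looking for terminal peaks and broad rises separately. Until I have both preparations, the legend can only say that antisense is unchanged in rRNA-depleted RNA.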